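Dear student,

On a diffusion MRI colour map, a patch of brain can look pure blue while hiding nerve fibres that run from left to right. Those fibres raise an index meant to track water moving alongside blood vessels, so a brain with more crossings seems to have freer flow.

Microbiologists, meanwhile, rank bacterial surfactants by the halo around a colony on oil-misted agar. Yet the strain with the widest halo needn't yield the most active extract, probably because soluble molecules travel farther. Both scores reward something besides their target. Now take your project.

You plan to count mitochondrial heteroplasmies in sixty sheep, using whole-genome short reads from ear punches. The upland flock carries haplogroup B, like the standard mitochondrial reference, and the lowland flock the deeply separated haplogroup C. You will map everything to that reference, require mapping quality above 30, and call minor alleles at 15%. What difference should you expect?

Your count is the index or the halo, and distance from the reference is the hidden fibre or the solubility. In donkeys, that distance inflates the count despite high depth and filters like yours, possibly because true reads are lost in divergent stretches and nuclear copies of mitochondrial DNA gain share. I therefore suspect that your lowland flock will score higher even if the flocks are biologically alike.

Sheep need their own check. Choose a complete reference near the root of each haplogroup, and map every animal to both, separately and with identical settings. Within each flock, compare mixed and missing coding sites between references by a rank test. If each flock looks worse on the other's reference, you have reference bias. Count, filter and compare only on each animal's own-lineage alignment.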